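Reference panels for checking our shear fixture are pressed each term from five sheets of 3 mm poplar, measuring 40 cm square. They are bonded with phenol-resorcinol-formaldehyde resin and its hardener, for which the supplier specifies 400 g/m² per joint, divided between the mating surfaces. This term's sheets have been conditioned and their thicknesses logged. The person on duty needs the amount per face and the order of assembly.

Identify the binder before spreading. Where citric acid alone bonds poplar, putting two coated faces together risks serious ply separation, and one side of each joint is left bare. These panels use a conventional resin that forms its own glue line, so that restriction does not apply. Spread both surfaces as directed.

1. Calculate the dose to keep panels comparable. Each 0.16 m² joint takes 64 g of mixed adhesive, or 32 g per face.
2. Mix a little over 256 g, enough for four joints plus roller losses. Wear gloves and use extraction, because the mixture releases formaldehyde.
3. Coat both sides of the three inner sheets and the inward side of each outer sheet, so that all eight mating surfaces are wetted.
4. Assemble with parallel grain within the permitted time, since resin that has begun to set flows poorly.
5. Use the supplier's pressure, temperature and duration, which are matched to this resin's cure.
6. Condition the panel before cutting specimens, because moisture content affects shear readings.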